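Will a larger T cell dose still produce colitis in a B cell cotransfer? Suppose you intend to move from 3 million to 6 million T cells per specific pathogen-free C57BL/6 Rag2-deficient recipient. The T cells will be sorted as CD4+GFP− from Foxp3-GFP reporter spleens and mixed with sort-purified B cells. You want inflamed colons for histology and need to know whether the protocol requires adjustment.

**The larger dose will cause disease.** Extra cells become protective only when a large conventional CD4 pool, B cells and residual Foxp3+ regulatory cells are transferred together. This is why CD25-depleted whole spleen induces colitis at 20 million cells but fails at 40 million. Depleting by CD25 spares the regulatory cells that lack that marker.

Your GFP-negative gate excludes Foxp3+ cells regardless of their CD25 expression. With those cells missing, 6 million conventional cells cause disease even in the company of B cells. You have no need to cut the dose, omit the B cells or test for a reversed dose response.

**Plan for an early harvest.** Most recipients of this combination die before four weeks, so do not rely on a day 28 collection. Establish humane endpoints, examine the mice daily, and take each colon for blinded scoring as soon as the animal meets a criterion.

Confirm purity with your standard post-sort check, then inject the 6 million T cells intravenously with the B cells.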